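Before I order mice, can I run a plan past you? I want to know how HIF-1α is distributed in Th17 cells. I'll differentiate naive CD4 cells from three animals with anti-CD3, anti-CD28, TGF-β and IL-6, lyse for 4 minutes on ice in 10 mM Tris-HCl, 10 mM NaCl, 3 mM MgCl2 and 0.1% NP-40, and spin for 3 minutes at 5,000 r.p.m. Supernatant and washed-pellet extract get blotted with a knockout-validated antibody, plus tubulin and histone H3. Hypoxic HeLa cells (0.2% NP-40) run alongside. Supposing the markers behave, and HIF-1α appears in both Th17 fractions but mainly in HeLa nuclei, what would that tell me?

The detergent catches my eye first: 0.1% NP-40 for the Th17 cells and 0.2% for HeLa. Could that difference create your pattern? To put HIF-1α falsely in the Th17 supernatant, the lysis would have to break those nuclei or wash protein out of them. But the Th17 cells get the gentler buffer, and four minutes on ice is a short exposure. Broken nuclei would tend to show up as H3 in the supernatant. H3 is chromatin-bound, so it says less about soluble proteins leaking, but HIF-1α itself staying in HeLa nuclei at twice the detergent argues against it washing out readily.

What about the opposite error, where gentle lysis leaves intact cells in the pellet and mimics a nuclear signal? Then you'd see tubulin there, and we're supposing you don't. So the detergent difference doesn't worry me.

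I'd take the result to mean that Th17 cells under your culture conditions have both a cytoplasmic and a nuclear pool of HIF-1α, while hypoxic HeLa cells show the expected, mainly nuclear distribution. The knockout-validated antibody gives you good grounds to trust the band, and the nuclear pool fits with a role in transcription, although location alone doesn't establish activity.

Keep the three animals as separate replicates, and load equal cell equivalents of each fraction so you can estimate the share in each compartment. I'd go ahead and order the mice.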